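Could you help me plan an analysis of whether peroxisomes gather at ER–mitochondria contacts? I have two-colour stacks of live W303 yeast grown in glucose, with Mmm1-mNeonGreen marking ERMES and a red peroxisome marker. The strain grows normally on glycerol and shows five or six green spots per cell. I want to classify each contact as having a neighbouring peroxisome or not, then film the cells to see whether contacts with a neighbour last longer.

First establish which green spots are contacts. In roughly a quarter of cells, C-terminally tagged Mmm1 forms foci away from mitochondria, without detectable ERMES partners. Mmm1 is anchored in the ER, so it can cluster with no mitochondrion nearby, even when growth and counts look normal. Such foci could distort either of your classes, and your present channels cannot identify them.

1. Tag Mdm12 or Mdm34 at its C terminus at the endogenous locus. Keep the peroxisome label and add a mitochondrial matrix marker in a third colour.
2. Collect whole-cell stacks with 0.2–0.3 µm steps.
3. Check each focus against mitochondria in individual slices. Accept adjacency, because ERMES sits on the surface. You can set the distance cutoff using foci positive for two subunits.
4. If you must keep Mmm1, reimage with the matrix marker and retain only associated foci, ideally confirmed by a second subunit. Report the fractions of foci excluded and cells affected. Neither brightness nor persistence is a validated substitute.
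5. Check your counts, expecting five or six per cell in glucose. If they are low, inspect mitochondrial shape, focus intensity and protein abundance before inferring tether loss.
6. Classify the verified foci by distance to the nearest peroxisome.
7. Track them, confirming mitochondrial association throughout. Require new foci to last one minute. For fusion or fission, require one minute in each state and confirm the event within one plane.
8. Treat tracks that outlast the movie as lower bounds on lifetime. Fifteen minutes may capture no disassembly, leaving your lifetime question unanswered.

Evidence on stray frequency is limited, so measure it in your strain if you keep Mmm1. Describe your existing data as peroxisome proximity to Mmm1 foci. Even verified foci do not prove membrane bridging or lipid transfer, and contacts made by other tethers will be missed.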